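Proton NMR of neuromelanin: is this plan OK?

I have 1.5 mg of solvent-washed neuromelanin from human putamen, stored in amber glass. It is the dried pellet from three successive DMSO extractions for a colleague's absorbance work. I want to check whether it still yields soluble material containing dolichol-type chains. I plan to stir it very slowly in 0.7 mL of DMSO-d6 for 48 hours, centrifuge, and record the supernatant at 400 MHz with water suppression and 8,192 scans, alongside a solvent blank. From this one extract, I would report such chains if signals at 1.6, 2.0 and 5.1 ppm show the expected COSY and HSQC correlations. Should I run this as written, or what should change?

This will be the pellet's fourth DMSO extraction, so we should ask whether anything accessible remains. The earlier rounds may have depleted it, but long isoprenoid chains dissolve poorly in DMSO and could keep leaching from the pigment. Since we are asking whether it still yields material, that history does not undermine the experiment. Two days of slow stirring is reasonable, and centrifugation should remove most of the iron-bearing particles that could broaden our lines.

Sensitivity is less certain. If, for illustration, 1% of the pellet dissolved as these chains, we would have 15 micrograms, or about 0.3 mM in isoprene units. That should be visible after 8,192 scans, but natural-abundance HSQC at 400 MHz could be marginal. Missing correlations would therefore say little about what remains in the solid. Water near 3.3 ppm and residual DMSO at 2.5 ppm are far enough from our signals, and the blank covers solvent impurities.

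Could we get the whole pattern from something else? Ordinary unsaturated fatty chains have vinyl protons nearer 5.3 ppm and lack the allylic methyl groups, so the correlations should exclude them. Squalene from skin is harder, because it gives all three shifts and the same connectivity. A previously handled pellet could carry some, and a solvent blank would miss it. Fortunately, the planned HSQC can separate them. Dolichol's mainly cis units have methyl carbons near 23 ppm and methylenes near 32 ppm, whereas squalene's trans units fall near 16 and 40 ppm.

We should run the extraction and spectra as written. Report dolichol-type chains only if the HSQC includes the cis cross-peaks near 1.6/23 and 2.0/32 ppm, since squalene contamination is a risk. Treat missing peaks as nondetection in this fourth extract, without inferring absence from the pigment. I would trust a positive result, but am unsure whether enough will dissolve to give one.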